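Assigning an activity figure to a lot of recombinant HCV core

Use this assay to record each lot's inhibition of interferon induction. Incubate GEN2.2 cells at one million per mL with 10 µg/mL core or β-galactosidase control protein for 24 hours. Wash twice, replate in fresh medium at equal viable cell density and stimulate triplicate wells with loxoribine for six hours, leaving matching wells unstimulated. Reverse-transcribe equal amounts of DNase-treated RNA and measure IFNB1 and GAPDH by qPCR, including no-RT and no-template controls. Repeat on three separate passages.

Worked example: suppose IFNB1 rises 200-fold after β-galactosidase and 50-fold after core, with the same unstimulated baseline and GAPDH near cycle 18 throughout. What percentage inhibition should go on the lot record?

The cells are washed and replated at equal viable density after the 24-hour exposure. This matters because a lot that killed cells could otherwise appear to suppress interferon simply by leaving fewer responders. Here, both arms begin stimulation with the same number of live cells, equal amounts of RNA are reverse-transcribed, and IFNB1 is expressed relative to GAPDH. The steady GAPDH signal near cycle 18 also gives no sign of RNA deterioration during the six hours of stimulation. Cell loss therefore does not account for a fourfold difference.

Because the unstimulated baselines are the same, compare the fold inductions directly:

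Inhibition = 100 × (1 − 50/200) = 75%.

Subtracting the baseline first gives 100 × (1 − 49/199), which also rounds to 75%. For an actual lot, calculate the value for each passage against its own control and report the mean and standard deviation of the three.

For this example, record **75% inhibition of loxoribine-induced IFNB1 mRNA at 10 µg/mL core, relative to β-galactosidase**.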